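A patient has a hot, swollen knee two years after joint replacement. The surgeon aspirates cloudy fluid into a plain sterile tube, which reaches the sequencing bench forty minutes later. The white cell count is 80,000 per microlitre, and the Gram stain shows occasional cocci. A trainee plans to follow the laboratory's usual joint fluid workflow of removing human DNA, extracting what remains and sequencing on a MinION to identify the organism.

**1. When is removing host DNA a poor bargain, and is this such a case?**

It is a poor bargain when culture has already enriched the microbes, as in a flagged blood culture bottle. There, most DNA is usually microbial, so depletion adds little and risks an impure extract that damages pores. This fluid arrived in a plain tube forty minutes after aspiration and was never incubated. It is packed with white cells, each holding about a thousand times as much DNA as a bacterium, or more. The trainee should deplete as planned.

**2. How much could depletion help here?**

If h is the fraction of bases that are human, complete removal multiplies microbial yield by 1/(1−h) at equal throughput. For cultured broth, that is only about 1.6. If this fluid has an h of 0.99, the ceiling is 100-fold, and at 0.999 it is 1,000-fold. Real depletion is incomplete, but even part of that gain can decide whether the organism is detected. Discarding human reads afterwards cannot recover the sequencing time spent on them.

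**3. What should the trainee do, from tube to report?**

First, reserve fluid for routine culture and susceptibility testing, and start a negative control. Next, follow the validated depletion protocol: selectively lyse the human cells, digest the released DNA, then pellet and wash the microbes. Inactivate the nuclease as directed, break open the microbes and purify their DNA.

Measure concentration by fluorometry and check both absorbance ratios, remembering that they are unreliable in very dilute extracts. Bead-clean if the DNA is impure, and choose a low-input library kit if it is scarce. Sequence, remove the remaining human reads and classify the rest. Finally, compare the findings with the control, Gram stain and culture. A negative result does not exclude infection, since depletion can also lose fragile or damaged bacteria.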